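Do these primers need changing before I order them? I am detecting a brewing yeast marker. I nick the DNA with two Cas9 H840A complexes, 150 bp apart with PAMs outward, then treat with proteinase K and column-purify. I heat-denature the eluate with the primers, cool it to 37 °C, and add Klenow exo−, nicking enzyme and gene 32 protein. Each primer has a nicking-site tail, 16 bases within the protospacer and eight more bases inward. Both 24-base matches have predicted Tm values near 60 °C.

Calculate the Tm across all 24 target-matching bases, leaving out the tail, just as you have done. Values near 60 °C are a reasonable starting point, and I see no reason to lengthen these primers.

There is a related setup in which that calculation misleads. When Cas9 remains on the DNA during amplification, it appears to stop the polymerase coming from the other site. The first strands then lack the far protospacer, and the returning primer can use only its inward 3′ overhang. That portion needs its own Tm above 50 °C, which eight bases would not reach.

Your proteinase K treatment and column remove Cas9 before any polymerase arrives, and your heating step gives the primers access. Klenow can copy through the far protospacer, so the new strand carries the other primer's entire binding site.

Do the usual checks for hairpins, primer dimers and extra nicking sites inside the amplicon, then order the pair. Run a known positive and a no-template control, and confirm the product with an internal probe.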